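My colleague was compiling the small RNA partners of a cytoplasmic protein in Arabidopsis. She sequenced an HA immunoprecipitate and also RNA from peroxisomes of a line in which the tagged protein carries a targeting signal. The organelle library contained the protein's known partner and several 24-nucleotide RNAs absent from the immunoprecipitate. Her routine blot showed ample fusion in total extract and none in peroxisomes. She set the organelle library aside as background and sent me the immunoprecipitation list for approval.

Approving this list could throw away real partners on the strength of a blot that cannot exclude import. An HA-tagged carrier may be abundant in the leaf, deliver its cargo well, and leave hardly any detectable protein in peroxisomes. Reprobing with an antibody against the carrier may give the same answer. The behavior is documented for very few proteins and its mechanism is unsettled, so she needs a direct test of whether her RNAs depend on targeting.

1. She should pair the targeted line with one expressing the identically tagged protein without the signal, confirming that the signal sits at the extreme C-terminus. An untagged version is useful if she has a suitable antibody. For any new tagged construct, a minimal tag is prudent.
2. She should isolate peroxisomes from both lines together, taking about 20 grams of fresh, never frozen, leaves per sample and keeping RNA and protein from each.
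3. The fusion and hydroxypyruvate reductase need separate blots. She should titrate the peroxisomal load upward for the fusion and report how much more she used than for the marker.
4. Most importantly, she should assay the known partner in biological replicates. Its presence in targeted peroxisomes alone demonstrates delivery, provided both total extracts contain it and marker recovery is comparable.
5. If it passes, she should retain the line and the library regardless of the protein band. If neither partner nor fusion can be detected, import remains unproven, and an inaccessible C-terminus deserves consideration.
6. She should apply the same targeting test to the 24-nucleotide RNAs, then compare them with the immunoprecipitate from the untargeted line. Absence there does not rule them out, since peroxisomes probably collect cargo over time and enclose it after dissociation. Immunoblots or mass spectrometry should check whether another RNA-binding protein carried them in.

RNAs that pass belong on her candidate list, although their abundance does not tell her how tightly they bind.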